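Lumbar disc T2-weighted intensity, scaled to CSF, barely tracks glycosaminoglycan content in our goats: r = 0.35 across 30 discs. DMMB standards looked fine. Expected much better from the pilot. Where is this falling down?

My best bet is the CSF reference. A goat's CSF rim is thin enough for partial volume and flow to distort its signal, and it sits nearer the spine coil than the discs. Check its variation between slices and levels, then try scaling to muscle at a similar coil distance. If r improves, there's your culprit.

Otherwise, check that the ROI matches the tissue digested, since annulus contamination lowers nucleus GAG, and try GAG per wet weight. Also compare your GAG range with the pilot's and plot by goat, because a narrow range or offsets between animals will weaken r.

Next time, use multi-echo T2 mapping (eight or more echoes, roughly 15 to 150 ms), which needs no reference. Measure water content too, as T2 tracks GAG largely through hydration.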